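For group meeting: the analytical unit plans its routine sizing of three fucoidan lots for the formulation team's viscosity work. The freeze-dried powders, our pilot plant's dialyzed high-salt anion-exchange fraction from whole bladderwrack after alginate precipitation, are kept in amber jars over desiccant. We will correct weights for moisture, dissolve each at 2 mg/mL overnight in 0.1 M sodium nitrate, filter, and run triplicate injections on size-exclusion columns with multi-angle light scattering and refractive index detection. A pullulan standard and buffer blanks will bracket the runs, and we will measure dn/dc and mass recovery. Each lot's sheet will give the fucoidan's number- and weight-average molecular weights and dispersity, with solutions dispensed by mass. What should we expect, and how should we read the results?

We should expect broad, possibly shouldered peaks, with weight-average masses probably in the tens to hundreds of kilodaltons and dispersities around 1.5 to 3. Those ranges are loose, since harvest and extraction both affect chain length, and real differences between lots would be unsurprising.

Could we be sizing something other than fucoidan? Whole bladderwrack also contains laminarin and alginate, but neutral laminarin should pass through the anion exchanger, and alginate has been depleted by precipitation and should mostly elute before the high-salt cut. Dialysis removes the salt that would otherwise distort our weights. Some bound polyphenol may remain and could absorb or fluoresce, but after this fractionation, and with the usual red laser, we have little reason to expect a large error.

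Could the charge mislead us? Sulfated chains expand and can be excluded from pores, but 0.1 M nitrate should screen them adequately. Light scattering also gives mass independently of elution position, so pullulan only has to verify the instrument and need not resemble fucoidan. Moisture correction and a measured dn/dc address the main scale errors. Aggregates remain possible, although overnight dissolution makes them less likely, and they would show as an early scattering peak with little refractive index signal. Substantial losses on the filter or column would show in the recovery.

How much weight can each number bear? The weight average should be the firmest and the most relevant to viscosity, though branching and sulfation also contribute. Small chains scatter weakly, so the number average and dispersity depend more on the tail of the peak. Our triplicates describe injection precision, which makes a difference of a few percent between lots weak evidence.

We can go ahead as planned. With clean blanks, pullulan on target and recovery around 90% or better, we report all three values and let the formulation team compare lots chiefly by weight average.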